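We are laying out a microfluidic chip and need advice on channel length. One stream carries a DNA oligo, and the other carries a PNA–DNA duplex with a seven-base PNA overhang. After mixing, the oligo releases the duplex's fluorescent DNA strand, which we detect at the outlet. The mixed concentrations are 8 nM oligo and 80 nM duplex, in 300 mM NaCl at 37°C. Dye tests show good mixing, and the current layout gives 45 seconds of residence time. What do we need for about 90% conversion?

Extend the toehold to ten bases and provisionally allow 20 minutes of residence. Your 45 seconds would suit the all-DNA rate of 10⁶ M⁻¹s⁻¹, but DNA leaves a PNA partner far more slowly, however good the mixing. Speed is still increasing at seven bases, and ten only brings it near 10⁵ M⁻¹s⁻¹. For R = 80 nM, t90 ≈ 2.3/(kR) gives five minutes optimistically and 16 minutes at 3 × 10⁴ M⁻¹s⁻¹. These estimates are sequence-dependent, so measure t90 in a cuvette first, then make the channel volume at least t90 times the total flow rate.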